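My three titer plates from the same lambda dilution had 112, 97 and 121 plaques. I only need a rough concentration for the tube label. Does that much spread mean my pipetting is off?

No, that spread is what you'd expect with good pipetting. Plaque counts follow Poisson statistics, so the standard deviation from chance alone is about the square root of the mean. Your mean is 110, which predicts about 10.5, and your observed standard deviation is about 12. Individual plates anywhere from roughly 90 to 130 would be unremarkable, so there's no need to repeat anything.

To get the number for your label:

1. Take the mean of 110 plaques, keeping all three plates, since each is comfortably within the usual countable range of 30 to 300.

2. Divide by the volume of diluted phage you plated, in milliliters, leaving out the cells and top agar. If you plated 100 µL, that gives 1,100 PFU/mL in the dilution tube.

3. Multiply by the total dilution factor. For example, 100 µL of a millionfold dilution gives a stock titer of 1.1 × 10^9 PFU/mL, while 10 µL of the same dilution gives 1.1 × 10^10 PFU/mL.

4. Round to one or two significant figures. With 330 plaques counted altogether, the 95 percent counting interval is about 11 percent either way, so further digits add nothing.

Because the plates came from one dilution, their agreement reflects your plating and doesn't test the dilution series itself. That's fine for a rough label. If you later need an accurate multiplicity of infection, titer two or three independent series close to the day of the experiment.

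Write the date and host strain beside the titer, and keep the stock at 4 °C in SM or another buffer containing magnesium, which helps keep lambda particles intact.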